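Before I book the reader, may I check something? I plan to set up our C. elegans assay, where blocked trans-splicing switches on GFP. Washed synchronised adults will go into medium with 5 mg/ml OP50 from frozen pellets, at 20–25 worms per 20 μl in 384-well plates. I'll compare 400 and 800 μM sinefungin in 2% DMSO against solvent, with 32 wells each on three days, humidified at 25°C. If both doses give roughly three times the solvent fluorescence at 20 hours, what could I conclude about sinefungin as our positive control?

A plate reader measures everything in the well, so the first question is whether something other than reporter GFP could triple the signal. Sinefungin is not appreciably fluorescent at GFP wavelengths, but treated worms might eat less, leaving more autofluorescent bacteria, or become more autofluorescent themselves. Each well starts with about 100 µg of OP50, so some background is expected. To explain the result, however, the extra background would have to equal twice the entire solvent signal. That is less likely than induction by a compound with a plausible route to blocking trans-splicing, and a look at a few wells for live worms with green tissue would distinguish the two.

The equal responses also need interpreting. They could reflect saturated uptake, maximal reporter induction, or greater inhibition offset by toxicity at 800 µM. Detector saturation is unlikely at a sensible gain and would be apparent in the raw readings. These possibilities affect what the plateau means, but none undermines the use of the lower dose as a control.

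The result would support sinefungin as a reproducible positive control under these conditions, giving about a threefold signal at 20 hours. The sensible working concentration is 400 µM, since doubling it brings no gain and uses more compound. The plateau would not show that trans-splicing is completely blocked. Suitability for single-well screening also depends on scatter, so Z′ should be calculated from the 32 wells per group on each day. At a threefold window, a Z′ of 0.5 requires coefficients of variation of about 8% in both groups, although a lower positive value can still be workable with replicate wells.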